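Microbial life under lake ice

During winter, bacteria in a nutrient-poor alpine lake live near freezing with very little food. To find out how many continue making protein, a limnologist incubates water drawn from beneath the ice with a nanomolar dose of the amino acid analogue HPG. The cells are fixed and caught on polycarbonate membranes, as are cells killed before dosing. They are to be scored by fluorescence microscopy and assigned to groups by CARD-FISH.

Cold, starved bacteria take up so little label that routine preparation can make them look dormant. Agarose applied before dye coupling raises background about twofold, and a conventional azide may leave half the labelled cells unseen.

The remedy is to couple the dye on the naked membrane, using the more efficient picolyl azide. Treat each piece with 300 µl of fresh copper click mixture containing 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes, dark and at room temperature. Rinse three times in ultrapure water and dry. Embedding in 0.1% low-melting agarose, permeabilisation and hybridisation come afterwards. Finally, dry the piece face down on a slide coated with 3% gelatine and strip off the membrane, which removes about two thirds of the background.

At a single long exposure, score DAPI-stained cells against a threshold passed by under 2% of killed cells. Because this approach comes from limited marine work, confirm on spare lake filters that cell numbers and fluorescence hold up through hybridisation and transfer.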